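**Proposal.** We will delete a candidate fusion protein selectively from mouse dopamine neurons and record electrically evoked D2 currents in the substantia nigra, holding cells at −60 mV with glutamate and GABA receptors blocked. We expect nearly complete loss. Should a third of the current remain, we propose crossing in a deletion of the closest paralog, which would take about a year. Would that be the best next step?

**Review.** The cross assumes that whatever remains comes from the cells you targeted, although your readout cannot identify its source. When two processes yield the same product, stopping one leaves a remainder that is easily misassigned. On endothelial cells, plasmin and a chymotrypsin-like enzyme cut annexin A2 into fragments of almost equal size. Block plasmin and a band persists, as though plasmin hardly mattered. Preserving the protein takes both inhibitors.

Your second process lies outside dopamine neurons altogether. Electrical stimulation drives norepinephrine axons, whose transmitter reaches the same D2 receptors. You would underrate your protein and might spend a year pursuing current that no further deletion in those neurons could remove.

Please add a pharmacological block first. These axons contribute modestly in controls, but can account for roughly half of a mutant's remainder. After a stable baseline, suppress them in both genotypes with the α2 agonist UK14,304 (1 µM, about eight minutes), then verify recovery in the antagonist idazoxan (1 µM). A spared input should show similar absolute losses in both groups and a larger fractional loss in mutants. Decide on the cross from the mutant-to-control ratio of currents that resist UK14,304.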